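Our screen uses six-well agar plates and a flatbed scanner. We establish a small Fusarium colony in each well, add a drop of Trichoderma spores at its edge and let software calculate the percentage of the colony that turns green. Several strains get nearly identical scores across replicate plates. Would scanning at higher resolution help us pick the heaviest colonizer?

Sharper scans will still miss Trichoderma that slips underneath the colony or builds more mycelium in the same footprint. Measure its DNA instead. Lift each entire Fusarium colony, keeping the overgrowth and agar-side layer but excluding growth beyond its border. Weigh and homogenize it, then extract a weighed subsample. Use absolute qPCR with a standard curve and Trichoderma-specific primers for a target present once per genome. Multiply copies per reaction by any dilution, then divide by the fraction of extract assayed and the fraction of harvest extracted. Compare strains on those log10 totals.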